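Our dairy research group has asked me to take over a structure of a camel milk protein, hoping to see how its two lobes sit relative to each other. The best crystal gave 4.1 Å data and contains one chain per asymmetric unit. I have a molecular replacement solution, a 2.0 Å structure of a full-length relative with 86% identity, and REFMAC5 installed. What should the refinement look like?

Switching off hydrogens comes first, with MAKE HYDROGEN NO. I am tempted by steric information that costs no parameters, but in REFMAC5 with data poorer than 3 Å the usual price is roughly half a point of R free. That may vary between releases, so I can compare both settings.

Leaving the X-ray weight automatic, I will restrain to the relative through ProSMART for 40 cycles, without jelly-body restraints. Afterwards I will drop those external restraints and run 20 jelly-body cycles at sigma 0.01, so the lobes can follow our own data.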